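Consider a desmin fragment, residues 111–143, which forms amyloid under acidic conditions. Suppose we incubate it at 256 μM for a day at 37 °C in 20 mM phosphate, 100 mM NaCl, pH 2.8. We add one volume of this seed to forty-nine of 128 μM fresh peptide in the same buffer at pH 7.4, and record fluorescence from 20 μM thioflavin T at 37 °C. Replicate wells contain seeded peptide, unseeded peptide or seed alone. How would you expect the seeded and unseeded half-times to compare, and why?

We begin with what the seed supplies. A fiftyfold dilution of 256 μM gives about 5 μM peptide, counted as monomer, alongside about 125 μM fresh peptide. That is roughly 4% seed if conversion was complete, which is a substantial dose. Unseeded peptide must first form nuclei, the slow step largely responsible for the lag, whereas existing fibril ends can recruit monomer immediately.

Since acid promotes aggregation of this fragment, we should ask whether the buffer carried in with the seed could speed the reaction by itself. It contributes only 0.4 mM phosphate, which releases roughly 0.4 mM protons on being brought to neutrality. The receiving buffer absorbs roughly 7 to 10 mM protons per pH unit, so we estimate a fall of about 0.05, to around pH 7.35. That is far from the acidic conditions used to make the fibrils and too small to mimic strong seeding. The salt concentration is essentially unchanged as well.

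The seed-only wells tell us how much thioflavin T signal the added fibrils contribute, so we can subtract it and take each half-time from the new growth alone. Provided the fibrils persist at neutral pH, they will elongate from the start, and any fragmentation or secondary nucleation will add further growing ends.

We therefore expect the seeded wells to have a clearly shorter half-time, with a reduced or absent lag, because the preformed fibrils template growth and bypass primary nucleation.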